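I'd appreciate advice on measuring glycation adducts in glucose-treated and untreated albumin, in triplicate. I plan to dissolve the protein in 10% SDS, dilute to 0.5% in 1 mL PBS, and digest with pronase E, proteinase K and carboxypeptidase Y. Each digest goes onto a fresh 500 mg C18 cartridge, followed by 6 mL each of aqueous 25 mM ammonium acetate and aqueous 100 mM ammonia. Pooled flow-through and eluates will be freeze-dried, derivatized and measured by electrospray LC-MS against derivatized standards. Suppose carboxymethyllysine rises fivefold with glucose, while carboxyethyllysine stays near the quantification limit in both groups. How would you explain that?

A weak electrospray signal from a detergent-containing digest raises the question of SDS suppression. Each digest contains 5 mg SDS, only 1% of the sorbent mass, and with entirely aqueous eluents its dodecyl chain should stay on fresh C18. Bound SDS can retain cations, but both adducts are very polar and negatively charged in ammonia, so they should reach your pooled fractions. Any remaining effect would be shared by treated and untreated samples, making it an implausible source of a selective fivefold rise.

The adducts do differ in origin. Glucose reacts with lysine to form fructoselysine, whose oxidative cleavage yields carboxymethyllysine. Glucose autoxidation also supplies glyoxal, another precursor. Carboxyethyllysine comes mainly from methylglyoxal, which cells generate readily from triose phosphates but which forms only slowly from glucose in buffer.

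Your result is therefore the expected pattern of glycoxidation. Glucose raised carboxymethyllysine about fivefold, while supplying too little methylglyoxal to lift carboxyethyllysine clearly above the quantification limit, where a small change would go unresolved.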